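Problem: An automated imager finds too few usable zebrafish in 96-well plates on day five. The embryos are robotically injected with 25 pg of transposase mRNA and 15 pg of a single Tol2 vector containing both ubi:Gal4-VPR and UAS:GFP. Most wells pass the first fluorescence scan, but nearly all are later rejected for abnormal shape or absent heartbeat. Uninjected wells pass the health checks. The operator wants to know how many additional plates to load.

Replace Gal4-VPR with QF-VPR, and UAS with QUAS, before loading more plates. Whether delivered by robot or by hand, this much ubiquitous Gal4-VPR with transposase is expected to kill practically every larva. Most tolerate the same VPR domain joined to QF's DNA-binding domain. Higher throughput would only collect occasional survivors, probably those with little driver.

If Gal4 must stay, test an inducible or tissue-specific promoter or far less plasmid. No safe ubiquitous dose is established.

Validate the new vector at 1, 3, 7.5 and 15 pg, filling about one plate per dose from three clutches. Thresholds have had little independent testing and may differ on your system. Keep transposase in the mix, because a toxic driver can look harmless without it. Add controls receiving transposase alone and transposase with a frameshifted driver. If both remain healthy, losses point to the expressed protein.

Log normal, deformed and dead larvae through day five, and confirm adequate GFP. Then divide the usable wells required by the fraction of injected embryos passing both health and fluorescence checks, and add spare wells.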